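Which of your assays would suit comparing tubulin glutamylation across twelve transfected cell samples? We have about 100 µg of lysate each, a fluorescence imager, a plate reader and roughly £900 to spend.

A two-colour fluorescent western is the best fit, as it uses your imager and separates tubulin from other glutamylated proteins. I can't confirm specific products or current prices, but £900 should usually cover one modification antibody, a tubulin antibody and small packs of secondaries, so get a quote first.

Choose mouse GT335 for overall glutamylation, since it recognises the branch point regardless of chain length. Rabbit polyE is better if your constructs lengthen or shorten chains, as it detects about three or more glutamates. Pair either with a tubulin antibody from the other species and secondaries matched to your imager.

All twelve samples fit on a 15-well gel with a ladder, an empty-vector control and a little brain lysate as a positive control. Load 5 to 10 µg each, leaving plenty for repeats. First check linearity with twofold dilutions of your likely strongest sample, then report glutamylation divided by total tubulin at about 50 kDa, relative to your control.

An ELISA becomes worthwhile with many dozens of samples, but needs more validation and a tubulin capture step for specificity. For twelve, I would spend any spare money on the second glutamylation antibody.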